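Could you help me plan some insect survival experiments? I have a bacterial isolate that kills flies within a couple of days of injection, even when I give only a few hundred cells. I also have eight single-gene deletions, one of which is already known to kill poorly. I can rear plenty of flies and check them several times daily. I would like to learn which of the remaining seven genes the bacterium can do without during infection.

The customary design uses one small dose that dependably kills every insect, and it favors false negatives. A few dozen cells of such an organism may overwhelm the host despite a mild defect. Your known mutant could still stand out, so it cannot vouch for the other seven.

Spend your first round on wild type alone, descending in threefold steps to about 90–95% mortality. Use that dose and one threefold above it for every strain. You might land near 10 and 30 CFU, although support for those numbers is narrow and your pilot takes precedence. Be wary near 3 CFU, where chance leaves 5% of flies uninfected.

Allow more than 50 flies per group and roughly four days of scoring. Plate the suspensions so that underdosing is not mistaken for attenuation. For each dose, test mutants against same-day wild type by log-rank, reporting death times and final survival. Confirm with new cultures and, preferably, complementation. Consider a gene dispensable after injection only if its mutant also matches wild type at the lower dose.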